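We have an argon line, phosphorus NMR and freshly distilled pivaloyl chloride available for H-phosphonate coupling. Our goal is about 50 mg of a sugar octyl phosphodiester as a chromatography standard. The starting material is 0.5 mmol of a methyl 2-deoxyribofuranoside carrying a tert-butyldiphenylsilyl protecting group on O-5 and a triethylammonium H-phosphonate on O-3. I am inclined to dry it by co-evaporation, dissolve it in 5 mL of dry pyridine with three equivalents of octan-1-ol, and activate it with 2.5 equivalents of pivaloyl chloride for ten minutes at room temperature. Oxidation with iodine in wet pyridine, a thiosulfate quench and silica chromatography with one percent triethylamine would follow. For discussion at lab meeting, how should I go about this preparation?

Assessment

Having octanol present before the pivaloyl chloride goes in, as you propose, is the right order. Excess activator can convert the initial mixed anhydride into a bis-acyl phosphite, which would take up two alcohols and give a triester. With a primary alcohol already at 0.3 M, however, the anhydride is captured quickly. The resulting H-phosphonate diester can also be acylated at phosphorus, but that is much slower than coupling and should cost little in ten minutes.

Co-evaporation will leave a trace of water, and some octanol will become its pivalate ester, so it is worth checking your margins. You have 1.25 mmol of activator for 0.5 mmol of substrate, and consuming the spare 0.75 mmol would take roughly 7 to 14 mg of water. Even at 200 ppm, your pyridine would contribute only about 1 mg. If all the spare activator instead esterified octanol, you would still have 0.75 mmol of alcohol available for coupling.

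The deoxyfuranoside is acid-sensitive, and both activation and oxidation release acid. Against those few millimoles you have about 60 mmol of pyridine, while triethylamine protects the product on silica. The silyl ether tolerates these conditions well. Together with the octyl chain, it also makes the salt lipophilic enough to stay in an organic extract after the thiosulfate quench, and the charged product should elute well after octanol and its ester.

As for quantity, the silyl-protected triethylammonium salt has a molecular weight near 680, so the theoretical yield is about 340 mg and you need only fifteen percent. Oxidation to the phosphodiester anion also removes the stereocenter at phosphorus, so the coupling adds no extra isomer peaks to your standard.

Run the preparation as you have described it, from the ten-minute coupling through iodine oxidation to the buffered column. I am confident that these side reactions will be minor and that you should obtain comfortably more than 50 mg.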